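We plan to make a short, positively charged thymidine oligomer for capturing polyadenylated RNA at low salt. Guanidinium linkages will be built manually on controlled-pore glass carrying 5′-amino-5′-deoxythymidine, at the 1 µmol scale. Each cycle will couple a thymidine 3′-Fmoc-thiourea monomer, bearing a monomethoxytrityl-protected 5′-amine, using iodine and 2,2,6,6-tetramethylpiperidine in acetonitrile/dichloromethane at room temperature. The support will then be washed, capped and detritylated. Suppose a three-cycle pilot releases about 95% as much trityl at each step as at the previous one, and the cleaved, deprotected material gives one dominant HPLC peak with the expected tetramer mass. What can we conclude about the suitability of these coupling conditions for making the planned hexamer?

Three cycles on a support that already carries one thymidine give a tetramer with three guanidinium linkages. Your hexamer needs five, so you are asking the same chemistry to work twice more. At 95% per step, about 77% of the starting chains would reach full length, before cleavage and purification losses, which is comfortable at this scale.

Trityl release alone could mislead, since it reports that monomer was attached without identifying the linkage. However, you also have one dominant peak with the expected mass after deprotection. That argues against substantial thymine iodination, surviving thiourea or retained protecting groups. A urea linkage would differ by only about one dalton, but coupling an amine to the activated thiourea should give guanidine, and water would mainly just consume monomer.

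The base could remove some Fmoc during coupling, exposing guanidines to capping or branching. Tetramethylpiperidine is very hindered, though, and your first linkage has already survived two further cycles. Serious damage should have appeared as extra peaks. Premature trityl loss is also unlikely under basic conditions, and the resulting double additions would have produced longer products.

That leaves effects of length. The linkages should remain largely neutral while protected, and two more residues are unlikely to crowd the pores, particularly as your stepwise yield shows no downward trend. The free hexamer will carry more charge and may stick to glass or tail on the column, but that concerns recovery more than coupling. Its selectivity for polyadenylated RNA at low salt is a separate matter that this pilot doesn't address.

I would conclude that the conditions are suitable and make the hexamer without changing them. Keep following trityl release through the last two cycles, and confirm the final product by HPLC and mass as before. I am quite confident you will get predominantly full-length material, although 77% is an extrapolation and the isolated yield will probably be lower.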